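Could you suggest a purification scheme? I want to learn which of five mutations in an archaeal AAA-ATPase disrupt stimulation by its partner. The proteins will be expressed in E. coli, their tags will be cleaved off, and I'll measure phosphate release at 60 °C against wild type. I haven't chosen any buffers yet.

Most people would worry about tag interference, but you're removing the tags.

I'd concentrate on sending six different proteins through whichever recipe you choose. Any single recipe may suit them unequally, and a mismatch then passes for an intrinsic defect. The repair enzyme APE1 barely cuts peptide-bearing DNA lesions in the buffer that suits ordinary ones, yet for unknown reasons cuts them in slightly acidic, low-magnesium buffer.

Your equivalent may be nucleotide. In at least one AAA-ATPase, its presence during purification determines whether certain mutants look defective or normal, and brief ATP treatment afterwards doesn't erase the difference. You could blame an innocent residue or miss an important one.

For your enzyme that is only a suspicion, so pilot both conditions. Split all six pellets before lysis, and purify with no nucleotide or with 1 mM ADP in every buffer, keeping magnesium constant. Quantify by Bradford, since ADP absorbs ultraviolet light, and equalise its carryover. Compare basal and stimulated rates with the matching wild type, and trust most the defects that appear both ways.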